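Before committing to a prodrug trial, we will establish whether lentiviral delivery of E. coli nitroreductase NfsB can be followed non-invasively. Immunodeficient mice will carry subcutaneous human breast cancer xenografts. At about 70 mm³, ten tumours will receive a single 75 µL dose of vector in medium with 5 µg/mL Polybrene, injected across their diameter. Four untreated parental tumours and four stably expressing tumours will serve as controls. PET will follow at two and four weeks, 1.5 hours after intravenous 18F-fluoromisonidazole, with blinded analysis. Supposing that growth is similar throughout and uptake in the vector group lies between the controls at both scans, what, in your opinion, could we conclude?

Fluoromisonidazole is trapped wherever its nitro group is reduced, whether by NfsB or by a hypoxic cell's own enzymes, so it is worth following what the injected cells go through. They receive a volume about equal to the whole tumour. Within minutes, pressure rises, small vessels are compressed and some fluid escapes along the track. Some cells will be short of oxygen, and a few will die from the needle or Polybrene exposure. Your untreated controls experience none of this, so a scan the next day could mislead.

However, the fluid should drain within hours to a day or so, and the Polybrene goes with it. Over the following weeks, survivors divide and vessels remodel, so much of the tissue you scan will have formed after the injection. The tracer reports on living cells during those 1.5 hours, and dead cells along an old track will not trap it. To mimic delivery, one injection would have to leave substantial extra viable, hypoxic tissue at both two and four weeks, without changing growth. That is possible but unlikely. Ordinary size-related hypoxia should also be comparable across groups, given their similar growth.

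A transduced cell, meanwhile, integrates the vector, expresses the enzyme within days and passes the gene to its daughters. Silencing could weaken the signal, but it would not create one. Because vector spreads poorly through solid tumours, you would expect patches of expressing cells among untransduced ones, giving less uptake than a uniformly expressing tumour.

Provided the vector group is clearly above the parental tumours, I would conclude that you most likely achieved partial, sustained expression of functional NfsB and can follow it by PET through four weeks. That supports proceeding to the prodrug trial. Intermediate uptake does not translate directly into a percentage of cells transduced or guarantee a response, so stain the harvested tumours for NfsB to see how far it spread.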